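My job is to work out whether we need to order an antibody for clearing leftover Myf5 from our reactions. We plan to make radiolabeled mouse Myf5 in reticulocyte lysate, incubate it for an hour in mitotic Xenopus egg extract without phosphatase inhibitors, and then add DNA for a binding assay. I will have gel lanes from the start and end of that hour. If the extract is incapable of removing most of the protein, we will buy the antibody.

A hasty reading would sell the extract short and could buy us a needless antibody. In this extract, lysate-made Myf5 is degraded less completely untreated than after dephosphorylation. I'll split one translation into an untreated portion, one given agarose-bound alkaline phosphatase for 30 minutes at 37°C, and a mock incubated identically with plain beads. After desalting all three, I'll follow each for an hour, dividing summed Myf5 bands by their starting total. I'll judge the phosphatase against the mock, report any difference, and order the antibody only if treated Myf5 also mostly survives.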